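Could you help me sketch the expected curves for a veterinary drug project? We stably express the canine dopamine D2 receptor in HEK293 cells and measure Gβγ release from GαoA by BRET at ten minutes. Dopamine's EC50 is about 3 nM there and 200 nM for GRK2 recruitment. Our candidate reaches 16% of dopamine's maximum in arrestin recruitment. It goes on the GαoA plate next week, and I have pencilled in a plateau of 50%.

Raise your predicted plateau to 95-100% of dopamine's. Dopamine's large potency gain suggests so many spare receptors that even feeble activation will saturate the GαoA sensor, so a moderate increase over the arrestin value falls far short. Test up to about 10 µM with the fitted maximum free. Results differ between laboratories, so check your canine line with aripiprazole. If this weak agonist also matches dopamine, rank efficacy by arrestin recruitment or Gαi1 activation, and assess bias by comparing dopamine-normalised transduction coefficients, log(τ/KA), from operational model fits of each pathway.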